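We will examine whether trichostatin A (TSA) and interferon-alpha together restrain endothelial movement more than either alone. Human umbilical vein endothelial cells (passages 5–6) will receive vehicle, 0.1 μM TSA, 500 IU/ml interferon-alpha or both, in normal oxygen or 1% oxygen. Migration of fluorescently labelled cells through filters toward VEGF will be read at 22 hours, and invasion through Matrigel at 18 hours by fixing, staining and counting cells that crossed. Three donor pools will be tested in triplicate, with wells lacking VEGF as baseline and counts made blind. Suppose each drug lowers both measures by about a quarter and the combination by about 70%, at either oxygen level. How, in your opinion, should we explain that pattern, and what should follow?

Two independent 25% reductions would leave 0.75 × 0.75, or 56% of control movement. You would have 30%, roughly half that expectation.

Could cell loss supply the difference? The combination would have to kill or detach nearly half the cells beyond any single-drug losses, early enough to stop them crossing. These are moderate doses, at which HUVECs are more likely to slow their growth than die wholesale within 18–22 hours. Growth arrest also falls short: with doubling times of roughly 30–48 hours, even a complete block would lower cell numbers by only about 25–40%. Division is slower still in typical low-serum assay medium, and TSA alone would already contribute part of that effect.

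I would therefore read the pattern as cooperative inhibition of VEGF-directed movement that persists in hypoxia. Similar reductions in both assays suggest impaired motility or VEGF responsiveness, with no need to invoke a separate effect on matrix breakdown. Next, run a dose matrix to establish synergy beyond this one dose pair, with viable counts in matched medium at 22 hours to confirm that cell loss is minor. Then examine VEGF receptor signalling and sprouting, followed by angiogenesis in vivo if the cooperation holds.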